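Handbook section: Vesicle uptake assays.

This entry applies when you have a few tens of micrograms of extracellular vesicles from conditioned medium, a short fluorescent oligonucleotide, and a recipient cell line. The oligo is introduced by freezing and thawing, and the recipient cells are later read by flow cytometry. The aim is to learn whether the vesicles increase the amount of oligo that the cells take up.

Fluorescence in this assay arises from both vesicle-associated and free oligo, and a control accounts for the free share.

1. Skip ultracentrifugation after loading unless you have verified recovery, because one spin can strip a small prep of nearly all its signal.
2. Add the complete loading mixture to the cells, so no vesicles are discarded.
3. Give other wells oligo alone at an identical final concentration (total input divided by well volume), because most probably stays unloaded.
4. Incubate for four hours, wash the cells, and subtract control fluorescence to estimate the vesicles' contribution.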